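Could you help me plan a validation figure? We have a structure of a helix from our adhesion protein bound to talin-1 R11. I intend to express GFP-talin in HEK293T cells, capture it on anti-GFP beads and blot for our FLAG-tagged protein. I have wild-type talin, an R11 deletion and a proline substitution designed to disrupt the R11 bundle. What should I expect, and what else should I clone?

Be prepared for weak recovery with wild-type and stronger recovery with either mutant. R11 lies between R9 and R12, which contact the head in closed talin. Disrupting it could expose other rod bundles that more than replace it. That mechanism is plausible but unproven, and it requires additional sites.

Clone a partner lacking the helix first. It should lose binding to all three talins.

Next, model the helix against each rod domain in AlphaFold Multimer, joining the two parts of R7 around R8. If R11 separates from a known non-binder, shortlist domains with low interchain predicted aligned error and five consistent models. Pull down with those domains, R11 and a predicted negative individually, leaving off the dimerisation helix to avoid endogenous talin.

Run the full-length comparison at least three times, normalised to captured talin, alongside GFP alone. If the deletion binds well and other fragments bind, report additional sites and keep your structure. Claim opening only after testing an independent activating mutation with and without the R11 deletion.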